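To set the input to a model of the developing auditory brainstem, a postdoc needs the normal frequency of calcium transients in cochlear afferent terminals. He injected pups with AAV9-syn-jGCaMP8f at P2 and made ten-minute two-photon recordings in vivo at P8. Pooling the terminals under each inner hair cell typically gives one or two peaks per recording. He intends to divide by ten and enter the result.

Start with what makes a peak countable. Suppose a resting terminal delivers B photons per frame. Photon statistics give fluctuations of √B, so noise in ΔF/F0 is at least 1/√B. To pass a threshold of two standard deviations, a transient of fractional height h needs roughly

h > 2/√B.

At 400 photons, a 10% rise reaches threshold. At 25 photons, it takes 40%. It follows that

measured rate ≈ true rate × fraction of events above threshold.

Since B scales with expression, a scarce indicator can lose most events despite a better response per molecule. Dividing by time or by labelled terminals leaves that unknown fraction untouched. With this injection, rates may be about an order of magnitude below transgenic values.

He should therefore collect his baseline in Snap25-GCaMP6s pups, pool each hair cell's terminals, merge peaks within one second and divide by minutes recorded. He can expect one or two transients per minute, which the model must not treat as single spikes.

Low expression remains a plausible cause rather than a proven one. Plotting his existing rates against brightness and noise would help test it.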